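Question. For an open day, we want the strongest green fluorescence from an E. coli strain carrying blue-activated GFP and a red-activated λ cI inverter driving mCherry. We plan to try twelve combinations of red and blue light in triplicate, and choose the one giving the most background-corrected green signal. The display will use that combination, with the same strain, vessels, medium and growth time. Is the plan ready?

Model answer. Two circuits share a cell, and one contains a hidden intermediate that is most abundant when its output is off. Such an intermediate can disturb a neighbour under conditions that look inactive. In particular, high cI can lower a blue-regulated reporter with no designed cI target, for unknown reasons, so GFP may be dimmer without red light, contrary to what burden predicts.

That misleads anyone who extrapolates to unmeasured lighting, or credits a difference to the blue sensor alone. This plan does neither. Every candidate is measured as it will be used, so any suppression is already part of its score, and the winner is the same whatever the explanation.

The plan is ready, and an inverter-free comparison could not change the choice. Run the twelve combinations, average the triplicates, and use the brightest setting, including whatever red light it calls for.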